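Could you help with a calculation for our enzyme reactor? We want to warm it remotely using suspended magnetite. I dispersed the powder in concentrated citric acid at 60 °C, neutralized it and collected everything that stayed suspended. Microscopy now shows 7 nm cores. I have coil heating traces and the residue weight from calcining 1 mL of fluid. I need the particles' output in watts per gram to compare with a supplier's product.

The natural first move is to divide power by the oxide mass from calcination. Here that could undersell your particles about twofold. Warm citric acid etches magnetite into soluble complexes and ultrasmall fragments, which give almost no heat yet still end up as oxide in your crucible.

Get the mass magnetically instead:

1. Freeze a sealed, measured volume of the neutralized fluid at 250 K and sweep it to about 5 T in a magnetometer.
2. Remove the water and holder contributions, then extrapolate the high-field line back to zero field to obtain the spontaneous moment m₀.
3. Compute magnetic oxide concentration as c = m₀/(σ × aliquot volume). A specific magnetization σ of about 50 A·m²/kg fits your size, and SI inputs give mg/mL.
4. Divide heating power, corrected for background and losses, by the grams of magnetic oxide in the heated vial.

Convert the residue weight to total iron concentration and check the magnetic share, 0.70c/(total iron concentration). Your powder dispersed without citrate should give about one. Quote σ with the result, and match the supplier's field amplitude, frequency and mass basis.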